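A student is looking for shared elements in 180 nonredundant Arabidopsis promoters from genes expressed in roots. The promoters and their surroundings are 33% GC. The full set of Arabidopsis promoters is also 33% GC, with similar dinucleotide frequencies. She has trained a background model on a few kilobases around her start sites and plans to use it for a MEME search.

**1. When can a genome-wide promoter background reveal motifs that a local one misses?**

It can do so when the chosen promoters are much richer in A and T than the species' promoters generally. The local model then treats real AT-rich sites as commonplace, while the broader model finds them surprising. In that case, one searches with both, pools the candidates and checks composition afterwards.

**2. Does her figure of 33% GC call for that treatment?**

No. It is low by mammalian standards, but it equals the figure for all promoters in her plant. Both models would assign almost the same word probabilities, so exchanging them should change little. Her single background is appropriate.

**3. How should she proceed?**

She should run the planned search, starting with 200 upstream bases and widening to 500. She can then assess candidates for excess over dinucleotide-preserving shuffles, positional preference and conservation, allowing for multiple tests. As with any motif search, weak sites may go undetected, so she should confirm that known elements turn up before trusting a negative result.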